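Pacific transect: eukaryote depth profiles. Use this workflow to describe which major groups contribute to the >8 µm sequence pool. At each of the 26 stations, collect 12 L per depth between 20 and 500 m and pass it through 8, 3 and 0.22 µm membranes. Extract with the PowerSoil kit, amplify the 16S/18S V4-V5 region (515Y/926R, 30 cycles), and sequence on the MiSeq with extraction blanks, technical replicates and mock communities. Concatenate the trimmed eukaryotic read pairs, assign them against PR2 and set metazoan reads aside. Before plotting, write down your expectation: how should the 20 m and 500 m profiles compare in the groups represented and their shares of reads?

The shared primers are worth considering first, since mismatches could hide eukaryotic groups. However, 515Y/926R covers most major marine lineages, and concatenating reads preserves 18S amplicons that are too long to merge. Some groups, particularly excavates and foraminifera, may be underrepresented, but erasing the depth pattern would require losing dominant groups such as dinoflagellates or radiolarians. That is unlikely, and your mocks will check recovery of the taxa they contain.

The filter also collects more than large, living residents. It retains sinking aggregates, faecal material and parasites inside hosts, so algal DNA will reach your 500 m samples. High rRNA gene copy numbers will also favour dinoflagellates and radiolarians at both depths. These effects should make the lists of groups overlap considerably without equalising their shares, and they are compatible with your aim of describing the sequence pool.

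I would expect largely the same major groups at both depths, in clearly different proportions. At 20 m, dinoflagellates should usually lead, alongside Syndiniales, haptophytes, diatoms, other stramenopiles and ciliates, with more diatoms at nutrient-rich stations. At 500 m, radiolarians should rise markedly and often dominate, while Syndiniales and dinoflagellates remain substantial. Predominantly photosynthetic groups should shrink to small shares but often remain detectable, especially beneath productive water. Plot these as shares of non-metazoan eukaryotic reads, and treat deep algal reads as probable exported material.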